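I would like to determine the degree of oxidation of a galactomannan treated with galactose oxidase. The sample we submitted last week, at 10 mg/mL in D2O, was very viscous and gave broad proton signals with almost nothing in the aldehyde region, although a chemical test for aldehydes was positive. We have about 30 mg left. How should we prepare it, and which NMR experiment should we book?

Book a multiplicity-edited proton-carbon HSQC plus a quantitative proton spectrum, ideally on a cryoprobe. In water the aldehyde is almost entirely hydrated, so look near 5.1 ppm, with carbon near 90 ppm. HSQC separates it from the anomeric signals.

To cut viscosity, digest 10 mg overnight with endo-1,4-β-mannanase free of α-galactosidase, at about pH 5 and 40 °C for a fungal enzyme. Freeze-dry, exchange once with D2O and dissolve in 0.6 mL. Last week's sample will do if you can recover it. Without mannanase, try 2 to 3 mg/mL at 70 to 80 °C.

Allow five T1 values between scans, typically 10 to 15 seconds. Divide the hydrate H6 integral by total galactose H1, oxidized plus unmodified. Include any hemiacetal H6 signals located by HSQC, or you'll underestimate oxidation.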